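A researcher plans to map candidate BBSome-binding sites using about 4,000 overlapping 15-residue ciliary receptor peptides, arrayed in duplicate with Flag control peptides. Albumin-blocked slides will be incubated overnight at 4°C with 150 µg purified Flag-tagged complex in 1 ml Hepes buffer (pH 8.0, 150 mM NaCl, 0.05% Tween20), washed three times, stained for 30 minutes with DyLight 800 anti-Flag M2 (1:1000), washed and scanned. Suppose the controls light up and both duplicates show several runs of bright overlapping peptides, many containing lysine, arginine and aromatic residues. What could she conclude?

A bright spot records retained fluorescent antibody, whether or not the BBSome lies beneath it. The Flag controls show only that the antibody works. Duplicates and overlapping runs exclude most printing faults, but direct antibody binding would reproduce just as neatly, because neighbouring peptides share the same motif.

Such binding is plausible here. M2 recognises a short pattern centred on tyrosine and lysine with nearby aspartates. A tyrosine-lysine pair occurs roughly once per 600 residues, so the thousands of residues tiled could contain ten or so, with perhaps one or a few resembling Flag closely enough to bind. The anionic, aromatic dye can also favour basic and aromatic peptides. Albumin and Tween reduce this sticking without reliably abolishing it. Since only several runs are bright, a few such sites could account for a substantial share.

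The composition does not settle the matter. Basic and aromatic motifs are credible BBSome recognition sequences, so some hits may well be real, but those residues also promote nonspecific protein binding, particularly overnight at 150 µg/ml.

She can conclude only that these peptides retain signal in the complete assay, and cannot yet assign any particular run to the BBSome. She should first stain the array, or an identical one, with the antibody alone under the same conditions, and set aside runs that are comparably bright. Runs that depend on added complex are legitimate candidates. An unrelated Flag-tagged protein, substituted peptides and binding measurements in solution would then show which are specific.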